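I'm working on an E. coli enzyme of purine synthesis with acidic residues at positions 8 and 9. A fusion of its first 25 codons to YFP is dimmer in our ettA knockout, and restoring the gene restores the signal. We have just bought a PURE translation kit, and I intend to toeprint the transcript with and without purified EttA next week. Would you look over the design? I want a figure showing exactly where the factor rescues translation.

Add a third treatment, EttA-EQ2, and a second template. Your acidic pair lies in the first 20 residues, where EttA dependence is strongest, but it may give no band without the factor. Ribosomes probably detach at such motifs, and your two lanes could then match even though you have the right site.

EQ2 carries glutamine at both catalytic Walker B glutamate positions. Once it occupies a vacant E site, it cannot use ATP to get out again. You will see it stop ribosomes at your start codon, but enough can get past to be caught further along.

1. Prepare EQ2 as well as normal EttA. Keep its promoter tightly off until you induce, or your culture will stop growing.
2. Build a transcript with residues 8 and 9 neutralised to asparagine or glutamine.
3. Give each transcript buffer, 5 µM EttA or 5 µM EQ2, for six tubes in all. Should EQ2 show nothing beyond initiation, repeat with a dilution series.
4. For both transcripts, load a retapamulin reaction to locate initiation, a sample without ribosomes and a sequencing ladder.
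5. Read back about 15–16 nucleotides from each stop to find the P-site codon.

Compare the two EQ2 lanes especially carefully. The mutant blocks translation generally, so only a band lost from the neutralised transcript belongs to your motif. Apply that rule to the other treatments too.

If buffer gives such a band and EttA removes it, you have a rescued stable stall. If it is missing in buffer and emerges with EQ2, you have probably caught an unstable complex. A weaker signal there with normal EttA is consistent with rescue.

Finally, mutate positions 8 and 9 individually in your YFP fusion. Experience with this trap is limited, not every acidic pair matters, and the P site may land on a neighbouring codon. Keep drop-off out of the figure legend unless you demonstrate it separately, for example by detecting released peptidyl-tRNA.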